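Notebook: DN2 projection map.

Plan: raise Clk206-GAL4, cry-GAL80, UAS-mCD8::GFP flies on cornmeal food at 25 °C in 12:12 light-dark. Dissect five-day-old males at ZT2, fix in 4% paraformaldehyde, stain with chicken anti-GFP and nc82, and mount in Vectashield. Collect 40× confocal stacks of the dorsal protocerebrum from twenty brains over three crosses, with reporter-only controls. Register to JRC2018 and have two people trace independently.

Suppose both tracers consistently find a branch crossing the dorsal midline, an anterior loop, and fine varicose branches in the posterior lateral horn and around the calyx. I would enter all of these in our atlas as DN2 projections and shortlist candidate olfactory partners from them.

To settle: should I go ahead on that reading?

Your tracers can establish that these branches are reproducibly GFP-positive, but the atlas entry also asserts which cells they belong to. Several worries about the first point look minor. Reporter-only controls cover leaky expression and antibody background. Clock neuron arbors can remodel across the day, but dissecting at ZT2 gives a consistent snapshot. Registration could shift fine branches slightly, though it is unlikely to invent a midline crossing or a loop across twenty brains.

Ownership is harder. Clk206-GAL4 with cry-GAL80 labels whichever cells have the enhancer active and too little GAL80 to suppress it. That need not mean DN2s alone. Other dorsal and lateral clock neurons also express little or no CRY, suppression can be incomplete, and non-clock cells may be included. With only about two DN2s per hemisphere, even a few extra neurons could contribute much of the visible arbor. Their fibres run close together in the dorsal protocerebrum, where a 40× stack may not distinguish a true branch from two touching axons, and their cell bodies could lie outside your field.

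Nothing in the plan resolves this. The nc82 stain marks neuropil rather than cell identity, reporter-only flies cannot reveal unwanted driver expression, and both tracers would inherit the same merged image. The fine lateral horn and calyx branches are especially vulnerable, because they are the hardest to follow back to a soma and the whole olfactory shortlist rests on them.

I would not yet enter these as DN2 projections, because I think the risk of misassigning at least one is substantial, although all could prove genuine. Add one step: label single cells stochastically from this driver, for example with MultiColor FlpOut, identifying DN2 somata by position and PER staining in whole-brain stacks. Enter only branches continuous with an isolated, identified DN2, and draw the olfactory shortlist from those.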